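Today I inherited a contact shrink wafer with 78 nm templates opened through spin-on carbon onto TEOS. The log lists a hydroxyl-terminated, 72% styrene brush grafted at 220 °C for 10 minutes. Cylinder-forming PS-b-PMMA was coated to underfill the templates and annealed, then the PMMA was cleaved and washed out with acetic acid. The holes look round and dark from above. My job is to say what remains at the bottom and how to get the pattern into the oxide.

My first guess would be a few nanometers of brush, but that assumes the brush does the same job on two materials. It can make the carbon PS-wetting and still leave TEOS PMMA-wetting. Nor can I count on such a floor to pull the cylinder down. It can acquire its own coat of PMMA blocks, whose PS halves form a plug under the cylinder. Acetic acid would leave that intact, so I could face about ten times my first guess.

I will start with four blanket coupons: bare carbon, brushed carbon, bare TEOS, and brushed TEOS. Each gets lamellar PS-b-PMMA at 1.25 times its period, an anneal, and an optical inspection. With PS at the free surface, a PS-wetting substrate favors whole periods, so the excess forms islands. A PMMA-wetting substrate favors half-integer periods, so the deficit forms holes. Hot annealing weakens the free surface's preference, which is why I need bare oxide as my known PMMA-wetting case.

If brushed carbon gives islands and brushed TEOS gives holes, I will expect a plug tens of nanometers thick. If the walls turn out to prefer PMMA, I have no established prediction.

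Either way, I need cross-sectional TEM of this wafer to measure from the bottom of the opening to the oxide. I cannot borrow a value from another template size, fill, or graft.

My directional oxygen time will be that distance divided by the in-hole etch rate, plus overetch. Once I know that enough mask will survive, I will run it, etch the oxide with CHF3, strip, and inspect opening and diameter. Even a thick plug can allow good transfer.

If the mask margin is poor, I could try making the floor neutral or PS-wetting. Only simulation supports that fix, so I would section a new sample before trusting it.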